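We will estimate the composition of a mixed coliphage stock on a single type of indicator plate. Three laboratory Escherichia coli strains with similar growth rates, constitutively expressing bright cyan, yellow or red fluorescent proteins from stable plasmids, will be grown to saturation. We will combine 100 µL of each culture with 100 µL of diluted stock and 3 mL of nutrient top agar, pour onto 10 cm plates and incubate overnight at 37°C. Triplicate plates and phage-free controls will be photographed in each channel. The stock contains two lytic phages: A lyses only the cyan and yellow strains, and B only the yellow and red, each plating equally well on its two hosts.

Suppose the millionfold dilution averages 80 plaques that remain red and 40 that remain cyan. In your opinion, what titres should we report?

Let's start with who survives. Phage A removes cyan and yellow, so its plaques remain red. Phage B removes yellow and red, so its plaques remain cyan. Both make holes in the yellow channel, which gives us a check on the total.

The ordinary plaque assay was built around a lawn of one susceptible strain. It relies on each infectious particle finding a productive host, and on the resulting clearing being visible. Do we still have those properties? Two thirds of our cells are hosts for either phage, and each phage plates equally on its two hosts. We could lose some particles if the third strain adsorbed them irreversibly without producing progeny, but nothing here points to that. If it simply isn't recognised, there are ample hosts to start each plaque.

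Next, could the surviving strain be too sparse or faint to show its colour, being only a third of the lawn? Roughly, 100 µL of saturated culture supplies at least a hundred million cells. Over about 6,000 square millimetres, that gives us more than ten thousand founders of each colour per square millimetre. We would need orders of magnitude fewer for graininess to obscure a plaque. The labels are bright and stable, and similar growth rates keep the strains in balance, as our phage-free plates should confirm. With 120 ordinary plaques on the plate, occasional overlaps will make little difference, and an overlap between A and B will show as a dark patch.

So we divide each count by the 0.1 mL plated and multiply by a million. We should report A at 8 × 10^8 PFU/mL from the 80 red plaques, and B at 4 × 10^8 PFU/mL from the 40 cyan plaques. The total is 1.2 × 10^9 PFU/mL, with A and B in a ratio of about two to one.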